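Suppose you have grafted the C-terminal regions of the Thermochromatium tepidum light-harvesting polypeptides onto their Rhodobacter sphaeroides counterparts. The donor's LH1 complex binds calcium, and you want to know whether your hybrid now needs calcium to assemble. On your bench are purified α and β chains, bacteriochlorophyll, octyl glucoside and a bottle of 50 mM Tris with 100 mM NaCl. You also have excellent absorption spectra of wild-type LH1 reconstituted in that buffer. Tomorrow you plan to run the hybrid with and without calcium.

Before you do, put that bottle back on the shelf. A marginally stable hybrid can lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M. Calcium then looks essential when it merely helps. Your wild-type spectra cannot warn you, because wild type tolerates salt.

So begin with arithmetic. Ionic strength is I = ½Σcz²: multiply each ion's molar concentration by its charge squared, add them up, and halve the total. Your NaCl alone gives 0.1 M, and you want to be near 0.02 M. Would the classic 50 mM phosphate at pH 7.5 do? No, it gives about 0.12 M, and it precipitates calcium.

Instead, dissolve 435 mg of Tris base and 221 mg of Tris hydrochloride per 100 mL. That gives about pH 8.5 and 0.015 M. Add no salt, and do not back-titrate, since that adds ions.

Combine your hybrid α with its matching β, because a wild-type partner may fail. Add pigment, then dilute the octyl glucoside from 0.9% through 0.75% to about 0.64%, taking spectra to find where the B820 subunit forms best. Now divide the sample. One portion gets nothing, one gets 5 mM CaCl₂, and one gets 15 mM NaCl, which matches the ionic strength of the calcium addition. If you use a chelator, count its ions too. Chill everything to 4 °C to form LH1.

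Compare B820 and LH1 with free pigment, and judge peak position separately, since yield can rise while the peak stays put. Then repeat with increasing salt. The evidence behind these limits is thin, so you need your own construct's tolerance. Try the donor's carotenoid, spirilloxanthin, as well, since it can help when calcium is present.

If complex forms without calcium and more forms with it, report enhancement, with the fold change and ionic strength. If nothing forms without calcium, say only that you detected none under those conditions.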